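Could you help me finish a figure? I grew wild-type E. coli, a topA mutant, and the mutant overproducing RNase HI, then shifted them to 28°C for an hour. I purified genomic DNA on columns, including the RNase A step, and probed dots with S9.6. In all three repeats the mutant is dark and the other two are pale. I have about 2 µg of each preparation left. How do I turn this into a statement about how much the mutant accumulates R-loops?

The usual approach is to divide each spot by wild type and cite the rescue as proof of specificity. Its flaw is that S9.6 also binds double-stranded RNA (dsRNA), which can survive RNase A. That RNA can be most abundant in an R-loop-prone mutant and decline with RNase HI overproduction, so it could produce your entire pattern, in every repeat. You need to identify the material with enzymes.

1. Confirm that all samples were extracted identically. For new preparations, try half the usual RNase A, since it can attack hybrids.
2. From every preparation, put two 300 ng aliquots into RNase III buffer. Add a third as a mock digest if you want to see the dsRNA contribution.
3. Give both test aliquots about 2 units of RNase III to destroy dsRNA. Give one of them RNase H as well. This pairing matters most, and every strain needs it.
4. Incubate all tubes for three hours at 37°C.
5. Extract with phenol/chloroform and precipitate with ethanol.
6. Spot equal amounts, about half of each aliquot, on one membrane. Probe with S9.6 and take an unsaturated image.
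7. Check that the double digests are nearly blank. If they are not, repeat with more enzyme or time. Never count the remainder as hybrid.
8. For each preparation, calculate hybrid signal = RNase III spot − double-digest spot, and compare these values across strains. Do not use wild type as a common background, because contamination varies by strain.

If the mutant's corrected value stays high, you have evidence of hybrid accumulation, and a lower value in the overproducer now supports it. Hybrids and dsRNA can coexist. The size of the artifact in bacteria is poorly documented, so judge yours from the mock digests.

Treat the comparison as semiquantitative and limited to hybrids that survive extraction. Until then, label the figure "S9.6-reactive material."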